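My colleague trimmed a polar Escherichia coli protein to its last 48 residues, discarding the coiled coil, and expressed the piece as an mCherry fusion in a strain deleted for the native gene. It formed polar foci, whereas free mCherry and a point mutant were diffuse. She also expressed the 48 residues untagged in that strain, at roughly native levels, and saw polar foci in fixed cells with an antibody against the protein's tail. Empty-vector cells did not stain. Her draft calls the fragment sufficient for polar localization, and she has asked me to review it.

Foci from a fusion protein can depend on the tag as well as the fragment. In particular, mCherry appears to self-associate weakly in bacteria and may stand in for a missing coiled coil, even when free tag and point mutant are diffuse. When a sufficiency claim rests on such a fusion alone, it calls for comparing a strictly monomeric GFP with dimerizing variants of that GFP.

Here, however, the untagged fragment also reaches the poles. Those cells contain no fluorescent protein to pair it, and the antibody was added after fixation. Her conclusion stands without a new series of tags, and she can finish the analysis in the usual way.

1. She should score the images by one consistent definition of a polar focus. For the fusions, she should divide cells with foci by all fluorescent cells, using about 100 cells in each of three cultures.
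2. She should quantify the stained cells separately and display them beside the empty-vector control with identical exposure and contrast settings.
3. She should include the routine immunoblot showing that the normal and mutant fusions are intact and similarly abundant, so that the mutant's diffuse signal can be attributed to lost targeting.
4. She should state that the strain lacks the native gene, which excludes recruitment by the full-length protein.

I would approve the sentence, "The last 48 residues are sufficient for polar localization." The untagged result belongs in the main figure because it supports that sentence most directly. The claim does not specify whether the fragment associates with itself, and it does not need to. If she later wants to say that the fragment also performs the protein's function, she will need an activity assay. The localization section can go ahead.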